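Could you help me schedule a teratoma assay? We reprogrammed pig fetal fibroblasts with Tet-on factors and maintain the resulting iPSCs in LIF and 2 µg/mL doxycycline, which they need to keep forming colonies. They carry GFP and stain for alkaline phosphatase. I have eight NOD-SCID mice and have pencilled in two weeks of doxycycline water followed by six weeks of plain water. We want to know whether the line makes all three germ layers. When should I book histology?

Book it for around week eight, but change the water schedule. Your grafts may still need the transgenes after engrafting, so six weeks without induction risks a false negative. Give 2 mg/mL doxycycline from injection until each tumor nears 10 mm, roughly seven weeks, within humane limits. Then change to plain water and measure daily. Harvest after seven days, or earlier if the diameter halves or reaches 5 mm. Look for βIII-tubulin, smooth muscle actin and SOX17 in GFP-positive cells. These timings have little evidence behind them, so follow your caliper readings.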